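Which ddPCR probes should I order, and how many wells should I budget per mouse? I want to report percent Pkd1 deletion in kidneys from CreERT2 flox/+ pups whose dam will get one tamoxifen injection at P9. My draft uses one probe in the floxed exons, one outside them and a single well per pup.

Design for 1% deletion or less. Measured kidney deletion is around 25% after P1–2 induction but about 1% by P9. That moves your ratio only 0.005, and any persisting excised circles count as undeleted, so ratio figures, including these, can be underestimates.

Try counting the recombined chromosomal junction, calibrated against known mixtures. In heterozygotes, percent deletion is 200 × junction copies/outside copies. Let undeleted controls define your detection limit. Order junction and outside probes, and budget enough merged wells for 100 junction positives per pup.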